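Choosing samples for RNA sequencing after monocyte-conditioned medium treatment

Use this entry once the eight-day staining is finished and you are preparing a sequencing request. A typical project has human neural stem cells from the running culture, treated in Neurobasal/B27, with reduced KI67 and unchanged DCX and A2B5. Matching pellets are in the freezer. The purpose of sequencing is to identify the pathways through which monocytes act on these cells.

People usually sequence the matching pellets as a model of pure growth arrest, but those cultures may have been unable to show differentiation.

1. Redo the staining assay first in KnockOut DMEM/F-12 with 2% B27, because Neurobasal/B27 can mask differentiation despite falling KI67.
2. Take cells below passage 10, because extended passaging can erase the glial response.
3. Run both bases with one conditioned batch, cell-free controls and a known inducer, because the evidence covers only one line.
4. Sequence from conditions where the inducer works, so that fate pathways can appear.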